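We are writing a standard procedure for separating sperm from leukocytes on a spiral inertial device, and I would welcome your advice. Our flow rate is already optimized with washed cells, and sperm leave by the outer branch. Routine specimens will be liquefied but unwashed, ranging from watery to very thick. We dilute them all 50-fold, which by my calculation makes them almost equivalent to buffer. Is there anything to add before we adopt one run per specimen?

Yes, add recirculation for the thicker specimens. Your calculation describes the bulk liquid, but gel-like remnants may persist and force large particles off the inner wall. A first run can therefore keep most of the contaminants while giving a normal sperm yield.

Sort specimens by dripping thread length. Those at 2 cm or less should separate straight away. For anything longer, allow one or two conditioning passes before expecting much removal. Make four passes the default, always at your established flow, with the outer output reloaded and the inner discarded. Expect to lose a tenth to a fifth of the sperm and to end with about a sixteenth of the volume, which must stay above the dead volume.

During validation, include fluorescent 10-µm beads and count them and the sperm at every stage. Multiply the stagewise bead retentions instead of extrapolating from the first. Accept the product once imaging shows inward focusing and purity meets specification, with further dilution or prewashing as the fallback.

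The supporting evidence is slim, so validate with leukocytes on your own device.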